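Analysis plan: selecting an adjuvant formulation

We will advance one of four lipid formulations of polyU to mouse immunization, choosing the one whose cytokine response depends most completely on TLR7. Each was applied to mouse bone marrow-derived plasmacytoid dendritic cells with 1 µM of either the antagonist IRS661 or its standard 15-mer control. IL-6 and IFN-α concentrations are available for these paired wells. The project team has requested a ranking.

Every ranking would rest on the 15-mer, which can itself induce both cytokines and boost polyU-driven IL-6 while leaving agonist-driven IFN-α apparently normal. TLR7 dependence could therefore be overstated.

Before ranking, we will rerun vehicle, IRS661 and a backbone-matched IRS661 scramble, with both oligos at 1 µM, in medium, each empty lipid and each polyU formulation. Evidence for scrambles is sparse, so ours must leave both cytokines at baseline without polyU and match vehicle with it. We will then rank by 1 − (IRS661 / vehicle), using baseline-subtracted responses, and confirm the order against the scramble.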